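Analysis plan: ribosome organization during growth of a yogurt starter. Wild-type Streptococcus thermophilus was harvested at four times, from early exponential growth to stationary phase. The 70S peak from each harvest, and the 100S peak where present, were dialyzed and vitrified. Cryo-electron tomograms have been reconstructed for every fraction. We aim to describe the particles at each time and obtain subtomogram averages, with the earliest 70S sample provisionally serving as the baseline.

The baseline was dialyzed after separation and comes from a species with long-form hibernation promoting factor (HPF). Such material can contain abundant 100S dimers, probably because ribosomes bearing an HPF dimer recruit vacant ribosomes after leaving the gradient. Subtracting its pairs as background would discard real particles, in tomograms as in single-particle images.

1. We will annotate dimers (D) and monomers (M) manually in a subset of every fraction, including the earliest 70S.
2. We will require a recurring 30S–30S interface, allowing several rotational states.
3. We will report 2D/(2D+M) as the dimerized fraction on each grid, without interpreting it as a cellular time course.
4. Template matching will be checked against the annotations and replaced by manual picking if unreliable.
5. Dimers will be classified jointly with source labels, pooled where sources intermix, and averaged under a soft single-ribosome mask.
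6. A strain lacking HPF will supply the dimer-free baseline.

The mechanism is inferred and may not carry over to this protocol. We will therefore immunoblot the dialyzed 70S for HPF and sediment it again. A new 100S peak would establish pairing before vitrification.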